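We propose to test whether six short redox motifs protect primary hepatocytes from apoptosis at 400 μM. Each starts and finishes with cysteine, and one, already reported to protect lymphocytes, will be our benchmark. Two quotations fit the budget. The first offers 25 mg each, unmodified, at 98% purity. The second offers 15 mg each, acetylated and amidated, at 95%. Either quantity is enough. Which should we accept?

These read like two offers for the same goods, but they describe different molecules with a common core. Evidence gathered on one variant doesn't automatically transfer to another, least of all when the alteration touches the residues that do the work.

The first quotation puts every terminal cysteine at a free end. In lymphocytes, a peptide of this sort can be protective with its ends blocked and highly damaging without the blocks. One suggested explanation is that an amine next to a thiol encourages peroxide formation, which extra purity would do nothing to stop. The observation is thinly supported, and its extension to hepatocytes is my suspicion only. If it holds, however, all six could fail together, benchmark included, and you would wrongly decide that liver cells don't respond.

Accept the second quotation, which also better resembles these motifs within their proteins. Confirm the benchmark's termini from the published methods, as its printed sequence may omit them, and have any controls capped too. Replace the single dose with a peptide-only titration of each reduced motif, about 10 to 600 μM, with reductant matched throughout. Challenge the hepatocytes only at concentrations where they retain some 90% of untreated viability or more.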